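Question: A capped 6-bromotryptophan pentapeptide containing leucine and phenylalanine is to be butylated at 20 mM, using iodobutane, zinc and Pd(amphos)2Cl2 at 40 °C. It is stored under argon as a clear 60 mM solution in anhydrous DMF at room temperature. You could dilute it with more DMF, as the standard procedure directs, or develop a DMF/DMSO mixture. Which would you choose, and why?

Model answer: A nonpolar substrate raises the question of whether enough will be in solution to react. If most remains solid, productive chemistry can fall behind side reactions. This is the probable reason that poorly soluble bromotryptophan pentapeptides give low conversion and much debromination in neat DMF, and benefit from 3:1 to 3:2 DMF/DMSO.

That explanation requires the peptide to exceed its solubility. This one already stays dissolved in DMF at three times the reaction concentration, so a cosolvent has no solubility problem to solve. I would dilute to 20 mM with dry DMF, degas, and run the standard coupling for 24–48 hours.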